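Completeness filters are meant to make unevenly sequenced genomes comparable, by keeping only positions read successfully in nearly all of them. From my reading, variable positions fail most often, so the tidied data understate diversity. My general note is that a cleanup can look successful while removing the very thing being measured.

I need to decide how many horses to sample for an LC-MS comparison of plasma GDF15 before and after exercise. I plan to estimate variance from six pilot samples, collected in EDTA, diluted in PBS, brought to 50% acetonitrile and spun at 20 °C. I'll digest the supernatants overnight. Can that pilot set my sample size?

My precipitation is also a filter, and replication cannot restore what a filter consistently rejects. The pellet matches the excluded positions, and GDF15 could be the lost variation. In serum, added salt makes small proteins precipitate at lower acetonitrile percentages, for reasons unknown, while 50% leaves extra albumin. I can only suspect this in horse plasma, but I might end up recruiting animals to compensate for a weak preparation.

Unlike the geneticists, I can keep my filter and retune it. I'll start from the serum conditions that separate albumin from small targets: equal volumes of sample and pure water, then acetonitrile to 60%. I'll test 45–70% in five-point steps, staining for albumin and immunoblotting GDF15 in both fractions, and run the pilot at the lowest percentage that clears one and retains the other.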